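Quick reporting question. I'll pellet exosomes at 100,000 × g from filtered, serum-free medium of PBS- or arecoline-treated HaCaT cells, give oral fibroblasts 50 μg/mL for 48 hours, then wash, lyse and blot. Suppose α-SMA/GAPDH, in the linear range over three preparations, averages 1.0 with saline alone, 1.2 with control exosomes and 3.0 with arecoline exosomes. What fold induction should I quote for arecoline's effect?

I need a denominator that isolates arecoline. Comparing 3.0 with saline combines the effect of adding exosomes at all with the effect of treating their donor cells. Control exosomes account for the first part, so the matched comparison is 3.0 against 1.2.

I do wonder whether the exosomes could deliver α-SMA themselves, since 50 μg/mL is a substantial protein dose and vesicles can carry cytoskeletal proteins. To explain the gap, though, the retained cargo would have to amount to nearly twice the fibroblasts' own baseline α-SMA. HaCaT cells are keratinocytes and express little of it, and even a partial mesenchymal shift would be unlikely to make it a major vesicle component. Only a fraction of the dose will remain after 48 hours and washing, so I'd expect a minor contribution. Running an exosome-only lane would be an easy confirmation.

I also wonder about free arecoline coming along with the pellet, because it can stimulate fibroblasts directly. It is a small, water-soluble molecule that won't sediment, so carryover should come mainly from residual medium. If I assume roughly 10 to 50 μL remains and ends up in a few millilitres of culture, that is a dilution of around a hundredfold, and a PBS wash of the pellet would reduce it much further. That seems too little to drive a response of this size.

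I'd quote a 2.5-fold increase in α-SMA/GAPDH with exosomes from arecoline-treated cells relative to exosomes from PBS-treated cells, at equal exosome protein dose. I'd calculate the ratio within each of the three preparations to report its spread, and show the saline-relative values of 1.2 and 3.0 alongside. The wording should make clear that this is the effect of treating the donor cells with arecoline, as transmitted by their exosome preparation.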